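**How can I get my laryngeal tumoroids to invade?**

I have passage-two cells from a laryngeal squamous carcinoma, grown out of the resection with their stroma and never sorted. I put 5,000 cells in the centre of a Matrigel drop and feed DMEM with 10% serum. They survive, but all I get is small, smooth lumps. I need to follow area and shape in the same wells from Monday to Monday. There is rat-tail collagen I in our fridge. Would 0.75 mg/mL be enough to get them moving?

**Best answer**

Small, smooth lumps are what these cultures tend to make in Matrigel with ordinary serum medium, which gives them little stimulus to invade. Your unsorted cells will also include cancer-associated fibroblasts. Collagen activates them, and they pull on its fibres until the gel collapses, typically after about five days. You could lose your wells over the weekend, and no lower dose is known to be safe.

Keep the gel as pure Matrigel at 4 mg/mL and change the feed. Grow the fibroblasts separately to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Collect their medium, centrifuge it and filter it at 0.22 µm. Mix it 1:1 with complete Endothelial Cell Growth Medium 2. The endothelial medium supplies growth factors that support invasion, while the conditioned half helps maintain the fibroblasts. Keep your central spot, because dispersed cells grow slowly.

This recipe has had little testing across patients, so first follow untreated wells for the whole week and check that the gel does not retract.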